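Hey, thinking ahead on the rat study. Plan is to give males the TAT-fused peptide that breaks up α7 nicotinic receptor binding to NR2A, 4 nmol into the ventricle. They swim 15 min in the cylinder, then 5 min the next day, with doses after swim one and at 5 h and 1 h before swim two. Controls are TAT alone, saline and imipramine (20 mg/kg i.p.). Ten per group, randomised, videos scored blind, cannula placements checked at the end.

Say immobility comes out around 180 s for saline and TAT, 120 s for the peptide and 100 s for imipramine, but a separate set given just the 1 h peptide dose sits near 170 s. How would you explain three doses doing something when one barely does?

The three-dose comparison is well matched if the saline and TAT controls receive the same infusions. Surgery, handling and carrier effects should then cancel, leaving a 60 s reduction attributable to the peptide. The single-dose rats had fewer infusions and form a separate set, so their baseline need not be 180 s. It would have to be about 230 s to conceal an equal effect, however, which is a large shift to attribute to two omitted infusions. A matched single-dose TAT group would settle this.

Motor stimulation would not cancel against TAT alone. However, both peptide groups receive the same dose an hour before testing, so an acute stimulant action should appear in both. The apparent 10 s single-dose effect is far short of 60 s. Hyperactivity emerging only with repetition is less likely, and can be checked in an open field after three doses. Sedation would tend to increase immobility.

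The schedules also differ in timing, since only the repeated schedule delivers peptide while the first swim is being consolidated into memory. Second-day immobility is partly learned, and both receptors contribute to plasticity, so weaker retention could contribute. To explain everything, that first dose would have to erase much of the learned increase in immobility. These figures do not establish that, and a group dosed only after swim one would test it.

The likeliest explanation is that the effect needs sustained exposure or time to develop. A ventricular peptide must penetrate tissue, enter cells and disrupt existing complexes while being degraded. One dose allows only an hour, whereas three provide triple the total amount and nearly a day for downstream signalling and synaptic changes. Conventional antidepressants also commonly work more reliably in this test with three doses. The pattern is therefore coherent and supports a schedule-dependent, antidepressant-like effect, without distinguishing cumulative dose from time since the first dose.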